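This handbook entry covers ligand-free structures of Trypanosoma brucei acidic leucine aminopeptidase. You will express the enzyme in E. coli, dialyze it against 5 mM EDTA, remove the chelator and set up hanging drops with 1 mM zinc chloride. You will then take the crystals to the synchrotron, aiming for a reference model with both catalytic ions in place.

1. Record X-ray fluorescence at 0.98 Å from the crystal and a solution blank. Despite added zinc (8.64 keV), this enzyme can hold what is most likely manganese (5.90 keV), and both give anomalous peaks.

2. If zinc exceeds the blank and is the only transition metal, model it where anomalous peaks are strong and geometry fits.

3. Otherwise, collect at 0.98 and 1.305 Å on one crystal, because spectra cannot locate metals. Keep Friedel mates separate and calculate anomalous maps with refined phases and identical resolution limits.

4. Compare each site. At similar quality, zinc falls to about a fifth at 1.305 Å and manganese gains about half. Iron, cobalt, nickel and copper also gain, so take the name from the spectrum.

Why the mismatch occurs is not established. Manganese from E. coli might survive EDTA, or the stripped protein might capture traces from reagents when little free zinc competes. These measurements cannot tell which, and harsher chelation may not help. The procedure is the same either way, so identify the metal and then model it.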